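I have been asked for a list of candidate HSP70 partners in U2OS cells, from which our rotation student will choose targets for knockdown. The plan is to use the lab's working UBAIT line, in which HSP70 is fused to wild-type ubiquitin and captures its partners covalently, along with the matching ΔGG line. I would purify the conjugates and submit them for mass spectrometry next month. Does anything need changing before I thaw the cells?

The ubiquitin deserves a moment's thought, since it can decide whether a chaperone trap returns anything. In U2OS cells, HSC70 fused to wild-type ubiquitin gives almost no significant partners, whereas replacing lysine 48 with arginine (K48R) gives hundreds or more. If this were HSC70, I would rebuild before growing a single dish. With a new bait or another cell type, I would pilot both versions, starting from K48R.

But my bait is HSP70, my cells are U2OS, and the construct works. Despite its close resemblance to HSC70, HSP70 traps partners well with either ubiquitin in these cells, and K48R makes no detectable improvement in how many it finds. Recloning and selecting new lines would cost weeks with no longer list to expect at the end. Nor does the job include an HSC70 comparison that would call for a shared design.

The ΔGG line, whose fusion lacks the last two glycines and cannot conjugate, is already the right control. I will thaw both existing lines, purify replicates in parallel, and rank candidates by enrichment over ΔGG.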